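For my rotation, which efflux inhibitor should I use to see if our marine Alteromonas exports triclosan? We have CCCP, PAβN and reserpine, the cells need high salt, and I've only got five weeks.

Use PAβN, since RND pumps are the likeliest triclosan exporters in Alteromonas. Run triclosan MICs in your usual high-salt medium with 0, 10, 25 and 50 µg/mL PAβN, including inhibitor-only and solvent controls. A fourfold drop at a dose that leaves growth intact suggests efflux. PAβN also permeabilises membranes, so keep magnesium at seawater levels and check that vancomycin sensitivity doesn't increase too.

CCCP is the fallback for short accumulation assays, starting at 10 to 100 µM, but sodium-based energetics can blunt its effect in marine bacteria. Skip reserpine, which mainly suits Gram-positive pumps.

Spend one week finding doses, two on replicates and two confirming accumulation by HPLC if available. Triclosan sticks to plastic and dissolves poorly in salty media, so use glass where possible and watch for precipitate.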